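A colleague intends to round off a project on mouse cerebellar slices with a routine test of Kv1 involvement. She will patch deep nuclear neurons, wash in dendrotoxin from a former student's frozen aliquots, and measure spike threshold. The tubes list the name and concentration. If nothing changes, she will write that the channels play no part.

A threshold shift reflects both the channels present and how well the toxin blocks them. Here it normally averages just 1.5 to 4 mV or so, and even correctly prepared frozen dendrotoxin appears to weaken over weeks. With undated tubes, her negative result could simply mean poor block, so it would need a positive control or a repeat with fresh toxin.

I recommend that she dissolve and date a new vial, compare averaged spikes with the interspike voltage restored to baseline, and complete the series in about four weeks.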